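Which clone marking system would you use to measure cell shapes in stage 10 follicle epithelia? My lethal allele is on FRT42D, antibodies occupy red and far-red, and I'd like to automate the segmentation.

I'd use negatively marked clones with FRT42D ubi-nlsGFP. Nuclear GFP gives you an easy automated genotype call, whereas actin-Gal4 MARCM may label non-mutant cells from stage 6 onward, diluting your phenotype.

1. Generate hsFLP; FRT42D mutant/FRT42D ubi-nlsGFP females, plus controls with a wild-type FRT42D chromosome.

2. Heat shock young adults for an hour at 37°C on two consecutive days. Dissect four to six days later, with yeast for the last two. Damaged cells can lose GFP and mimic clones, so separate ovarioles gently with needles and pipette only after fixing, with 1000 µl tips.

3. Add DAPI, mount with spacers to preserve shape, and image the columnar cells nearest the coverslip in 0.5 µm steps.

4. Segment outlines with Cellpose or Tissue Analyzer, ideally using E-cadherin or Armadillo if either is among your antibodies. If neither antibody outlines cells, replace DAPI with a 405 phalloidin. Keep to the flat central region, since curvature distorts areas.

5. Measure GFP at nuclear depth and assign it to each outline. Expect zero, one and two copies, and use the heterozygous cells as your internal comparison. Check clones by eye before batch processing, looking for twin spots and distrusting patches with residual GFP, condensed DNA or dimmed adjacent nurse cells.

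If you need both DAPI and a separate outline channel, use a ubiquitous membrane GFP on another chromosome, provided it leaves the nuclear signal distinguishable. MARCM with nuclear GFP lets you express a rescue construct within the clones, but first check for stage 10 leakage in matched flies lacking FLP.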